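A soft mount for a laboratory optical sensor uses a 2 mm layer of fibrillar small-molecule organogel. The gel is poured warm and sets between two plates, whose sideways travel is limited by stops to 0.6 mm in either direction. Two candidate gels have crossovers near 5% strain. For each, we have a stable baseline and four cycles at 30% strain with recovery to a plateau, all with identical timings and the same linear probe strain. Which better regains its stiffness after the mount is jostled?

Recovery depends on how much structure a deformation leaves behind, so the right test follows from the strain in service.

Moderate yielding probably leaves fibres that can reconnect, whereas several hundred percent may break them beyond easy repair. Both produce G″ > G′. That is why a mild test can flatter a gel that will be spread thinly, and why such gels need testing to about 700%.

Here, maximum strain is travel divided by thickness: 100 × 0.6 / 2 = 30%. The gel also sets in place, so installation does not shear the formed network. The existing cycles already reach the largest deformation it will meet, and the ordinary comparison applies.

Take each gel's plateau after every cycle and calculate recovery = 100 × recovered G′ / G′₀, where G′₀ is its initial baseline. Keeping that denominator reveals any accumulating loss. If recovery is poor, check the sample edge and rule out slip as usual. Choose the gel that retains more through the fourth cycle, and report the result as recovery after 30% strain, with the durations used.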